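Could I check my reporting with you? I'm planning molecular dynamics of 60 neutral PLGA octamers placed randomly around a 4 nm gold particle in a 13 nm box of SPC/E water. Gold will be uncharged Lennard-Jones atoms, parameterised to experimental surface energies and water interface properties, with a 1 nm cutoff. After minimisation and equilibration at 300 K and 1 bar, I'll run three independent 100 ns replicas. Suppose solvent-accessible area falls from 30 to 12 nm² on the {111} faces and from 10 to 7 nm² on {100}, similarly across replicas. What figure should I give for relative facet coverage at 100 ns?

I'd report about 60% coverage of {111} and 30% of {100}, so the fractional coverage is twice as high on {111} at 100 ns.

The {111} faces lose 18 of their 30 nm², and the {100} faces lose 3 of their 10 nm². The buried areas differ sixfold, but there was three times as much {111} to begin with, so the normalised ratio of 2 is the one that describes preference.

I do pause over the gold having no electronic polarisability, since adsorption is a contest between polymer and water, and a real metal attracts both through image charges. Could that omission have created the preference? It would need to be large, and to favour polymer over water differently on the two faces. Your octamers are neutral, so we're dealing with ester and water dipoles of around 2 debye. At contact distance, their image attraction is roughly 1 kJ/mol per group, compared with several kJ/mol or more of dispersion attraction per repeat unit. An arriving ester also displaces water that had a similar image attraction, so much of that cancels, and it does so on both faces. Meanwhile, your parameters are fitted to surface energies and water interface properties, and the different atomic packing of the faces is explicitly there. Polarisation would deserve more attention with charged chains, ions or an applied field, but here I wouldn't expect it to overturn a twofold difference.

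The agreement among three independent replicas also makes a lucky starting arrangement an unlikely explanation. I'd calculate the ratio for each one, give the mean and spread, and state the probe radius and how edge atoms were assigned. Your sentence could read: "At 100 ns, PLGA covered approximately 60% of the initially accessible {111} area and 30% of the {100} area, a coverage ratio of about 2:1."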